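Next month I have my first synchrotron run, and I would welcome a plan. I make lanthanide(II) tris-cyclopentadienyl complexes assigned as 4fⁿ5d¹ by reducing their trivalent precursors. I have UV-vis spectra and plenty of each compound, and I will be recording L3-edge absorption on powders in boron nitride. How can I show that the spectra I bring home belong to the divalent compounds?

Build the run around a faint rising-edge shoulder that the precursors have and the reduced complexes lack. The main peak, or white line, is a weak guide because a 5d electron lowers it by just 0.2–1 eV, or about 2 eV for Lu. L3/L2 branching ratios will not settle it either.

1. Bring each product, its precursor and a 1:1 mixture. Measure them with identical settings and a simultaneous calibration foil.
2. Work under vacuum at 100 K or below with an unfocused beam. A focused beam at room temperature can oxidize these compounds in seconds.
3. Normalize the spectra and take d²μ/dE² using the same grid and smoothing. Smooth only enough to make the precursor's shoulder repeat between scans.
4. Find the precursor's extra minimum about 2–3 eV below its white-line maximum. Do not confuse it with the minimum from the white line itself.
5. Make the decision at that energy. Your product is predominantly divalent if the minimum is missing while the precursor and mixture show it at comparable noise. The mixture's weaker dip demonstrates that you could see partial oxidation. A weak dip in the product signals trivalent material, so also compare early and late scans.
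6. Confirm that the product's maximum, where dμ/dE = 0, sits slightly below the precursor's. Admit air and remeasure, expecting a move to the trivalent position. Look for the shoulder too, although decomposition products may lack it.
7. Corroborate with UV-vis before and after measurement, using a portion never exposed to air. This is only semiquantitative, since recovery can lose perhaps a fifth, boron nitride scatters light and insoluble products go unseen.

There is no established detection limit, so run a mixture series before stating purity. The fingerprint is known for Gd, Tb, Dy, Ho, Er and Lu in one ligand family. For other metals or ligands, validate it with your own references first.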